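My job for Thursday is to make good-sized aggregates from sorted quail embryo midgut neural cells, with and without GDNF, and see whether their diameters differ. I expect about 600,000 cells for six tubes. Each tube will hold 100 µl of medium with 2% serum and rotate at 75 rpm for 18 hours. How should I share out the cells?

Ordinarily I'd divide the whole harvest six ways, but that makes 1.0 million cells/ml, which would give me crowds of small aggregates. Diameter holds roughly steady from 0.17 to 0.5 million and is already down by 0.67 million. Whether competing clusters or spent medium is responsible remains unsettled, but starting thinner works regardless. I'll make one mixed stock at 0.3 million cells/ml and put 30,000 cells in each tube, which frees 420,000 for other work. All six tubes will share a rotator and come off together.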